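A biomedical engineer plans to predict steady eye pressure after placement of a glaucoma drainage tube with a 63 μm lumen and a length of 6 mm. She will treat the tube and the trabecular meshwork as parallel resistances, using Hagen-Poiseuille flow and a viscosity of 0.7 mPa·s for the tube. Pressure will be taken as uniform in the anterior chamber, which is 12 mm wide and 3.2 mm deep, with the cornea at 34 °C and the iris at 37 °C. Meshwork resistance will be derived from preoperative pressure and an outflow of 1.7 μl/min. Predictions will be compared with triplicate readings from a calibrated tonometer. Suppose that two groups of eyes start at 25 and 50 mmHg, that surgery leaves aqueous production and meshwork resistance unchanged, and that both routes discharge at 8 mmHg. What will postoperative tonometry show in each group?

Both groups should read about 10 mmHg. The predicted values are 10.0 mmHg for eyes starting at 25 and 10.2 mmHg for those starting at 50, a gap too small for ordinary tonometry to distinguish.

The tube's resistance is 128μL/(πd⁴), which comes to about 1.36 mmHg per μl/min. Meshwork resistance is the preoperative pressure drop divided by flow, giving (25 − 8)/1.7 = 10 in the first group and (50 − 8)/1.7 = 24.7 in the second, in the same units. Putting each in parallel with the tube gives 1.20 and 1.29. Multiplying by 1.7 μl/min and adding the 8 mmHg outlet pressure yields the values above. The tube carries roughly 88% and 95% of the flow, which is why the starting pressure has so little influence.

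Treating the chamber as having one pressure leaves out the circulation driven by the warm iris and cooler cornea. That would matter if it produced pressure differences comparable to the 2 mmHg drop along the tube. A 3 °C difference changes the fluid's density by about 1 kg/m³, which over 12 mm corresponds to roughly 0.1 Pa, or 0.001 mmHg. Viscous losses across a chamber millimetres deep are likewise negligible beside those in a 63 μm bore. Convection stirs the aqueous without measurably changing its pressure, so the two-resistance model is adequate, and the groups should fall by about 15 and 40 mmHg respectively.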